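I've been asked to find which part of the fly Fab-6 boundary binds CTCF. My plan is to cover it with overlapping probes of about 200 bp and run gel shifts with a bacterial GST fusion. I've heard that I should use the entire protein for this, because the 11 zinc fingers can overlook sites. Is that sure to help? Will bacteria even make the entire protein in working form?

Yes, bacteria make active full-length GST-CTCF. And yes, mass for mass, it picks up Bithorax complex sites that the fingers miss. Fab-6 lies in that complex, and I can't tell in advance whether its sites are among those affected, so a blank lane with the fingers would eliminate nothing.

Do I need to know the reason first? Perhaps other parts of the protein help grip DNA, or perhaps less of a fingers-only preparation is active. Neither idea has been demonstrated, and the choice of protein comes out the same under both.

I'll start each tile at 0.2 μg of protein. Each gel needs a known CTCF site that shifts, plus an unrelated probe and a GST-only reaction that don't. If neighbouring tiles both shift, their overlap is the first place to look.

That will give me a map of binding in the tube. Whether the segment is occupied in cells is a separate job for chromatin immunoprecipitation. I'll prepare the full-length fusion this week and put every tile through it.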